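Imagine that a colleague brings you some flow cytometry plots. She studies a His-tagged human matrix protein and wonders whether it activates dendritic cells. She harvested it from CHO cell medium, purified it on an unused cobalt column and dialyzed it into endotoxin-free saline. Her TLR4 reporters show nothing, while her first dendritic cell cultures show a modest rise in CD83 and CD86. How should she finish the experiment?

The usual approach is to check for endotoxin and then compare protein with buffer, and its flaw is that a TLR4 test misses bacterial products that use other receptors. That matters when protein comes from a lipid IVA strain of E. coli, such as ClearColi. Those preparations can leave TLR4 silent and still stimulate monocytes, probably through lipoproteins. There you would keep the polymyxin B resin step and verify the outcome on monocytic reporters rich in CD14, since sensitivity to a synthetic lipopeptide does not guarantee sensitivity to the contaminants.

But look at where her protein came from. CHO cells are mammalian. They make neither lipid IVA nor bacterial lipoproteins, and her column has never seen a bacterial lysate. The source of the trouble is absent, so the ordinary comparison is the right one. Hours on resin would only add handling and risk losing protein.

So here is what she does. First, she measures the protein concentration and prepares a dilution series around her intended dose, keeping the volume of added buffer constant. Second, she divides each donor's immature dendritic cells among those doses, a buffer control and an LPS control. The buffer gives her the baseline, and the LPS tells her that the cells are able to mature. Third, she incubates all the wells for the same period, using her established maturation protocol. Fourth, she stains for CD83 and CD86, includes a viability dye and gates on live single cells. Finally, she subtracts each donor's buffer value from that donor's treated values and asks whether the difference grows with dose and holds across donors.

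If it does, she reports that her protein preparation promotes maturation under these conditions, and she moves on to how it works. When someone brings you similar plots, ask which cells made the protein before you prescribe any cleanup.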